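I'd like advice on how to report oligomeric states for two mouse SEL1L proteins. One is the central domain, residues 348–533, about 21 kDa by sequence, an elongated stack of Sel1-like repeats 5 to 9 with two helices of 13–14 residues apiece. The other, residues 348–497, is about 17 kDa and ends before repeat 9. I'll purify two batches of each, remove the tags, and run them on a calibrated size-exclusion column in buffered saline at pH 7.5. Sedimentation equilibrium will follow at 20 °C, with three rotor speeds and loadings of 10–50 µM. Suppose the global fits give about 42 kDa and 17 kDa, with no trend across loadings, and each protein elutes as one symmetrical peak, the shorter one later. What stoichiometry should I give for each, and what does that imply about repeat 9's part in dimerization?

Let's put the arithmetic up first: 42 divided by 21 is two, and 17 divided by 17 is one. Now we ask what each step could have done to those numbers.

The tags are gone, so they cannot be holding chains together. The column resin could retard a sticky protein, and an elongated monomer could elute early enough to resemble a dimer. But sedimentation equilibrium measures buoyant mass regardless of shape and involves no resin. Saline at pH 7.5 and 20 °C is mild, and ordinary errors in density or partial specific volume shift the mass by a few percent, where we would need a factor of two. Aggregation during the long spin should produce trends with loading, which we don't see.

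Then we have the deletion itself. Could removing 36 residues unfold the rest, so that we lose the dimer indirectly? That would require disruption well beyond the new end. These repeats are stabilised mainly by their neighbours, and we have removed about one terminal repeat while leaving four together. A badly folded version would tend to aggregate, give a broad peak or elute early, since an unfolded 17 kDa chain can be about as large hydrodynamically as a folded 42 kDa protein. We instead have a clean monomer in one symmetrical, later peak. Some fraying of repeat 8 is possible, but wholesale unfolding is unlikely. Circular dichroism would add support, though the stoichiometry does not depend on it.

So we report residues 348–533 as a homodimer and residues 348–497 as a monomer, at 10–50 µM in this buffer. The constant dimer mass suggests a dissociation constant well below 10 µM, without measuring it. We can say that the segment containing repeat 9, residues 498–533, is required for stable dimerization of this domain, most simply because it supplies part of the interface. We have not shown that it is sufficient alone, or identified which residues make the contacts.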